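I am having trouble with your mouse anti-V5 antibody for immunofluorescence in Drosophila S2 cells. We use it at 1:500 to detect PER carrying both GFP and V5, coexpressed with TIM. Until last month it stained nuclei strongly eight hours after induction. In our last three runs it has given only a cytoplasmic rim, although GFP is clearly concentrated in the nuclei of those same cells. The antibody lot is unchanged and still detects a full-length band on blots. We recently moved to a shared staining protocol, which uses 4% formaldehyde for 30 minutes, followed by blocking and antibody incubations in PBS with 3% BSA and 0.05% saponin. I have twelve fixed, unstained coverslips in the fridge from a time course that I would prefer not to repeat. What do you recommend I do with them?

Permeabilize them with Triton X-100, and they should be fine. The likely culprit is saponin, which opens the cholesterol-rich plasma membrane but leaves the nuclear envelope largely intact, so the antibody cannot reach the nuclear PER that your GFP shows is there.

Test one coverslip first, choosing the most expendable one with nuclear GFP. Rinse in PBS, treat with 0.2% Triton X-100 in PBS for 10 minutes at room temperature, and block for 30 minutes in PBS with 3% BSA and 0.1% Triton. Apply anti-V5 at 1:500 in that buffer overnight at 4°C, wash three times for five minutes, and add your usual secondary. If V5 now matches GFP, stain the other eleven together. If none is expendable, test freshly fixed eight-hour cells instead.

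If nuclei remain weak, the 30-minute fixation may be limiting access or masking the epitope. Try 0.5% Triton for 15 minutes on the test coverslip, and fix for 10 to 15 minutes in future. Failing that, you can score the time course directly from GFP with DAPI, since both tags report the same protein.

Meanwhile, keep the coverslips in PBS in the dark at 4°C. Avoid methanol or heat retrieval, which could destroy your GFP backup.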